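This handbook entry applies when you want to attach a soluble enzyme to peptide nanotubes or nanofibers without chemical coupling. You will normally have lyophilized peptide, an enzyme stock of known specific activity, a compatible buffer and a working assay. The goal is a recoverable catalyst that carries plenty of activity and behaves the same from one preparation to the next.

1. Test the enzyme alone and with equal concentrations of newly dissolved or purified, assembled peptide. Monomers sometimes inhibit where finished structures do not, though few systems have been examined.
2. Let an oppositely charged peptide assemble alone for three days. Mixing everything together exposes enzyme to monomer and can favor old, partly assembled powder.
3. Centrifuge at 400,000 g for one hour at 4 °C and replace the supernatant, because it still contains monomer.
4. Introduce enzyme last, allow 16–20 hours at 4 °C, and pellet again. Surface binding makes entrapment unnecessary.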